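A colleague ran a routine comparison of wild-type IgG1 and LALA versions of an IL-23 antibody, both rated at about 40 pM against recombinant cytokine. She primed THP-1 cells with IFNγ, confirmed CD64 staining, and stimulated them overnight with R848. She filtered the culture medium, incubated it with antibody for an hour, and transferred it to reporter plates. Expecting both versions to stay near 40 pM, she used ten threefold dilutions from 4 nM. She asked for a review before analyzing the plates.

An antibody's apparent potency depends on whether it meets the cytokine before the responding cells do. When living producers secrete beside reporters for hours, neutralization appears harder. An Fc-silenced antibody may then need roughly ten times its soluble-assay concentration, while wild-type IgG1 stays near baseline by anchoring to CD64 on the producers.

Her THP-1 cells, however, were gone before the antibody arrived. The filtered medium held a fixed amount of IL-23, and both versions had an hour to bind it. There was no continuing secretion and no producer surface to attach to. This is a soluble-cytokine assay, so her expectation of similar IC50s is right. Her series, running from 100 times the expected value down to about 0.2 pM, is suitable for both.

She should finish in the ordinary way.

1. Confirm that antibody-free conditioned medium gives a clear signal within the reporter's responsive range. A medium control containing the same IFNγ and R848 will show whether carryover contributes.
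2. Express each well as percent inhibition, using 100 × (uninhibited signal − sample signal) / (uninhibited signal − background).
3. Fit a four-parameter curve for each antibody, and check that the points define both plateaus.
4. Repeat the experiment independently, average the log IC50s, and convert the means back to concentrations.
5. Report both IC50s and their ratio with confidence intervals, stating the medium dilution and the preincubation time.

The ratio should be close to one. If both values move together away from 40 pM, she should first look at the IL-23 concentration and any difference in readout. If only one moves, she should check that stock's concentration and condition. Nothing in this design calls for a higher LALA range or a CD64-blocking arm, and the review approves the work as she set it up.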